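An audiologist would naturally assume that if the brain encodes fluctuations in a cochlear implant's pulses, their onset will evoke a cortical response. With shallow fluctuations it usually doesn't, for reasons unknown, although a recording of activity locked to their rhythm can still demonstrate encoding.

A parasitologist might equally expect drugs against Theileria to halt the blood cells whose growth it drives. Some reduce the parasite while growth continues, possibly because enough parasites remain. Both assumptions mistake a frequent consequence for a necessary one.

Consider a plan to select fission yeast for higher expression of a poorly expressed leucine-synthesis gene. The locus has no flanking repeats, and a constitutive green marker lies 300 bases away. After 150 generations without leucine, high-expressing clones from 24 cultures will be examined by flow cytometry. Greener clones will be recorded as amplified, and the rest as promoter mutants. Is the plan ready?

The last rule requires a consequence to follow every time, and so misfiles each exception. Amplification corresponds to encoding or parasite loss, and increased green to the cortical response or halted growth. The biology differs, and here the gap is easy to locate: a duplication can end within the 300 bases and still supply leucine. Amplifications would be undercounted and promoter mutants overcounted.

The plan needs a direct measurement. In E. coli, repeat-independent duplications can outcompete promoter mutations while omitting a neighbouring marker, and their share in this yeast must be checked. Test clones with unchanged green by qPCR of the selected gene against a distant single-copy locus, minimising growth with leucine beforehand. Define the single-copy range from ancestral replicates, and sequence each promoter. Leave clones with neither extra copies nor a promoter change unassigned.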